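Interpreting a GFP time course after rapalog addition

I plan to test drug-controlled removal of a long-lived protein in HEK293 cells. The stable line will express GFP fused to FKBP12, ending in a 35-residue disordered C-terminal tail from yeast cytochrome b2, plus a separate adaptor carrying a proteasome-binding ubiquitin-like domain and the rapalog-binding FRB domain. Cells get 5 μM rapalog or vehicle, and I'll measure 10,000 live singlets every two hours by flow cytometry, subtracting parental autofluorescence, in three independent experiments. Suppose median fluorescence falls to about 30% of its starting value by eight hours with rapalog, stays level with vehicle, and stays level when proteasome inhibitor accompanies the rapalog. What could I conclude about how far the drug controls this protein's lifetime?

Your vehicle trace shows that synthesis balances loss, so it is worth asking whether the tail already makes the protein turn over without drug. A disordered tail gives the proteasome somewhere to start, but efficient degradation generally also needs ubiquitin or an adaptor to hold the substrate there. Any basal turnover is also present in both arms, so it could lower your starting brightness but could not itself create the rapalog-dependent fall. If it were fast and synthesis continued, blocking the proteasome should make fluorescence climb noticeably, whereas yours stays level.

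The other possibility is that 5 μM rapalog reduces synthesis through residual mTOR inhibition. For a stable protein in cells doubling roughly daily, even a complete halt in synthesis would leave about 80% after eight hours of dilution. Reaching 30% would require both a nearly complete translation block and an already short-lived reporter, or a still more unstable one with a partial block. That combination is unlikely, since mTOR inhibition by rapalogs usually reduces translation only modestly.

You could therefore conclude that the rapalog triggers proteasome-dependent removal of an otherwise fairly stable protein, with about 70% net depletion in eight hours. Treated as a single exponential, that is an apparent half-life of roughly 4.6 hours. Because new GFP is still being made, the true half-life with drug is probably somewhat shorter, and the curve should eventually settle at a lower steady state. The data support a substantial, probably severalfold or greater, shortening of lifetime at this dose. An exact fold change would need a pulse-chase with and without rapalog, since a flat vehicle trace does not give the basal half-life, and a dose series would show how finely you can tune it.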